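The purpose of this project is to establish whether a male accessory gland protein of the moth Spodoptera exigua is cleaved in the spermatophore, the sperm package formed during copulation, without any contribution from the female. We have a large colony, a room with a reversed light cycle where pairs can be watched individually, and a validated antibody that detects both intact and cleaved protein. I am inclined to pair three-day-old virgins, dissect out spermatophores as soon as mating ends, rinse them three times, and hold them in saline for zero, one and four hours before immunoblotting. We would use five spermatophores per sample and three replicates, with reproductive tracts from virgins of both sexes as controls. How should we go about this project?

A moth spermatophore is assembled inside the female's bursa copulatrix, so one collected at the end of mating has already spent its whole existence in contact with her secretions. Copulation lasts on the order of an hour, and the lepidopteran bursa can contain active proteases. The question is whether that exposure could account for cleavage seen afterwards.

A small protease diffuses at roughly 100 square micrometres per second in water, covering nearly a millimetre in an hour, which is comparable to the size of the spermatophore. Even a hundredfold slowing allows almost 100 micrometres of penetration, and fluid could also be trapped while the wall forms. Three brief rinses would clean the surface but leave this material inside. Very little is needed, since one enzyme molecule cutting once a minute processes 240 substrate molecules in four hours. Cleavage that increases in saline could therefore reflect a female enzyme, or a male enzyme she has activated. Virgin tracts show only the starting state of each sex and cannot separate these possibilities.

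Sampling is a smaller concern. Three pools of five should reveal a shift from mostly intact to mostly cleaved protein, which is all a qualitative answer needs. Simple loss into the saline is also unlikely to mislead, because leakage alone cannot create the cleaved band that the antibody recognises.

The planned design is very unlikely to establish independence from the female, so the main experiment should use material that has never entered one. Collect secretions from the accessory glands and ejaculatory ducts of virgin males, combine them at minimal dilution, and blot at zero, one and four hours beside naturally formed spermatophores. Incubate each secretion separately too, to reveal cleavage caused by dissection damage. A fragment of matching size in the mixture would show that male components suffice, supporting the same route in the spermatophore. A negative result would remain inconclusive, because mixing may not reproduce normal activation during ejaculation.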